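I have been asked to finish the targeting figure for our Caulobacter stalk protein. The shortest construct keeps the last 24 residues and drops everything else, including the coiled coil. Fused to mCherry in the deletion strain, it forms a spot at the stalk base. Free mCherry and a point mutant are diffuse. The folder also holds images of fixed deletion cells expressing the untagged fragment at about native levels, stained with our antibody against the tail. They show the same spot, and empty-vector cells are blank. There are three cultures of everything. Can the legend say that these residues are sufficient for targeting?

I should score the existing images and write the sufficiency claim as planned, with no further cloning.

A short mCherry fusion that has lost its coiled coil does make me stop and think. mCherry appears to associate weakly with itself in bacteria, so it could pair up weakly binding fragments and stand in for the deleted domain. Free mCherry and the point mutant would both still be diffuse, since neither has a working binding sequence. If the fusion were my only evidence, I would compare the fragment on monomeric superfolder GFP with matched dimerizing versions of that GFP.

But the untagged fragment reaches the stalk base too. Those cells contain no fluorescent protein to do the pairing. The antibody was added after fixation, so it did not drive the targeting, and the deletion strain has no full-length protein to carry the fragment there. Swapping tags would address an explanation that is already excluded.

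That leaves the ordinary work.

1. I will check on a blot that the fusion and its point mutant are intact and similarly abundant, because a cleaved mutant would look diffuse for a trivial reason.
2. I will set one criterion for a stalk-base spot in each kind of image, using the empty-vector cells to define background staining.
3. I will score about 100 cells from each of the three cultures. For the fusions, I will divide cells with a spot by all fluorescent cells. I will tally the stained cells separately, including those without a spot.
4. I will plot each culture's value and put the untagged panel beside the mCherry panel, since it carries the claim.

The legend can say that the last 24 residues are sufficient for localization under these conditions. Whether they self-associate or perform the whole protein's job are separate questions that this figure need not answer.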